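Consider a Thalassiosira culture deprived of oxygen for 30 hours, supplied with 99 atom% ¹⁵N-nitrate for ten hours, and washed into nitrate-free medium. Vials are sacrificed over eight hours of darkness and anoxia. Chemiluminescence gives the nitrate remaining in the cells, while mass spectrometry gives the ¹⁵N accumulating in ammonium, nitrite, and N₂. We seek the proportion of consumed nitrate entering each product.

Let R be the old nitrate remaining after loading, and let T be the stored tracer, with enrichment a. Washing removes neither. Neglecting natural abundance, the store's labeled fraction is

f = aT / (R + T).

Thus f approaches a only when R is negligible. Starvation does not guarantee this, and comparable R and T give f near one half.

Now let the store shrink by D, which chemiluminescence reports regardless of isotope. A product with yield Y receives YD of nitrogen, but its gain in excess ¹⁵N is only

P = fYD.

The obvious ratio P/D therefore equals fY. The true yield is

**Y = P / (fD).**

For N₂, counting atoms gives P = Δexcess ²⁹N₂ + 2 × Δexcess ³⁰N₂. Even when the true yields sum to one, the uncorrected budget shows a deficit of 1 − f.

Because R is unknown and has been characterized in few cultures, f must be measured:

1. Harvest at least three washed replicates per batch at time zero. Extract by repeated freeze-thawing and deduct nitrate in adhering medium.
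2. Determine total nitrate in each extract.
3. Determine its ¹⁵N-nitrate by eliminating nitrite, reducing nitrate with cadmium, generating N₂ with sulfamic acid, and using isotope ratio mass spectrometry.
4. Divide labeled by total nitrate to obtain f, then solve for each Y. For independent errors, the relative uncertainties of P, f, and D add in quadrature.
5. Compute 1 − ΣY across all three measured products. Only this remainder can suggest further sinks. Bacteria may redirect much of the nitrogen into nitrite and gas, so neither can be assumed zero.

The derivation treats f as constant, which requires excluding external nitrate uptake or verifying f repeatedly. It also predicts that P grows with D and that ΣY does not exceed one beyond error.

If f is unavailable even from frozen starting cells, f ≤ a still implies Y ≥ P/(aD). Report that bound alongside Y for plausible values of f.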